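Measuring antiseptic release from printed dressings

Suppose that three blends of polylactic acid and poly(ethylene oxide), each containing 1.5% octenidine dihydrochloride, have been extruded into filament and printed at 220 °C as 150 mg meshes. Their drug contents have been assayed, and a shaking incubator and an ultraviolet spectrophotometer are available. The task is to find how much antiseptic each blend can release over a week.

Water suits the purchased salt, but printing can leave octenidine sparingly soluble, though still antimicrobial. A mesh that yields almost nothing to water may yield nearly everything to surfactant. Choose conditions for the heated drug.

Put some powder through the extrusion and printing temperatures and times. Measure its solubility, S, at 37 °C in 2 wt% Tween 20 (20 g plus 980 g water). Evidence for the change is limited, so also compare heated and unheated powder in water.

Shake each mesh at 37 °C in 20 mL of Tween solution, or 3M/S if larger, where M is its drug content. Sample from 1 to 168 hours, replacing each withdrawal. Read at 280 nm with medium-matched standards and drug-free mesh blanks. The released fraction is (CₙV + vΣCᵢ)/M, with Cₙ the current concentration, V the vessel volume, v the sample volume and ΣCᵢ the summed earlier concentrations. Extract spent meshes to account for the remainder.

Run water and simulated wound fluid alongside, because surfactant probably overstates delivery to a wound.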